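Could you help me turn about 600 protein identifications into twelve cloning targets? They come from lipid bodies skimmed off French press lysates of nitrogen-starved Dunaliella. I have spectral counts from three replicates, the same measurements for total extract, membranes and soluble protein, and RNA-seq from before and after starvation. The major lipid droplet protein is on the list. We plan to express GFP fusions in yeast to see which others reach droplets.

Most people would first demand enrichment, using the major droplet protein to set the bar. In a crude preparation, however, that protein can be abundant with no enrichment over any control. Contaminants may dilute it, and shed coat may enter the controls, although these explanations are untested. Requiring enrichment can lose real proteins while admitting many scarce, doubtful ones. Let abundance lead instead.

1. Stain the preparation for intact droplets and confirm that the major droplet protein is abundant. If both checks pass, proceed whatever its ratio, and base no cutoff on it.
2. Retain proteins with at least two peptides that appear in all three lipid body replicates.
3. Divide each count by protein length, then by the sum of those quotients in that sample. Average the replicates to get abundance.
4. Divide lipid body abundance by abundance in each control separately, flagging absences.
5. Admit everything in the top 10% by abundance. Also admit proteins with any one of the following: enrichment above tenfold against any control, detection only in lipid bodies, transcript induction above fivefold, or homology suggesting a lipid-related role.
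6. Remove obvious contaminants, sort by lipid body abundance, and take most of your twelve from the top. This choice matters most. Do not move a scarce protein up because starvation induces it, or an abundant one down because it lacks a hydrophobic anchor. Real droplet proteins can lack both features.
7. Break near ties in favor of enrichment against all controls, but include a few abundant, unenriched proteins, especially any resembling coat proteins.
8. Compare each fusion with a neutral lipid stain. Expect only a minority to colocalize, and remember that yeast may lack a necessary algal binding partner.

This ranking rests on narrow, retrospective evidence, so treat the thresholds as starting points. If a cleaner preparation strongly enriches known coat proteins, enrichment may deserve more weight.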